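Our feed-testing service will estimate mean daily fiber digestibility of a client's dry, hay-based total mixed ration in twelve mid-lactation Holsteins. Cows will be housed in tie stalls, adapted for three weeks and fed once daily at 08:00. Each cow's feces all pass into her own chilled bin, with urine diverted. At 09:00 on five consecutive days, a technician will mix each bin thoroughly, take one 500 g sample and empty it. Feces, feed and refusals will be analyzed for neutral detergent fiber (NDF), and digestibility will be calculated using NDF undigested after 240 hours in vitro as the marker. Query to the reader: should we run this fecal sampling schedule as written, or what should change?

A single sampling time would give you a biased answer if the sample represented only that hour. With once-daily feeding, the ratio of undigested marker to total NDF in feces can cycle through the day, and returning at 09:00 five times would repeat the same error with reassuring precision. Here, though, 09:00 is only when the bin is emptied. It holds everything the cow passed over the preceding 24 hours, so each part of the cycle is already included in proportion to its mass.

The strongest remaining objection is that 500 g might not represent several tens of kilograms of feces. If the bin stayed layered, a scoop from the top would effectively be a morning spot sample. But you specify thorough mixing, dairy feces blend readily, and the fiber and its marker travel in the same particles. Leftover subsampling error should be mostly random and shrink across five days and twelve cows.

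Continued fermentation in the bin could remove digestible fiber and inflate apparent digestibility. Chilling and daily emptying leave little opportunity for that, especially with fiber that has already resisted the rumen and hindgut. Diverting urine keeps the material clean, and moisture changes would not alter the ratio of marker to NDF anyway.

Nor do I see trouble on the intake side. Cows can sort a dry, hay-based ration, but analyzing refusals lets you calculate from what they actually ate. Three weeks is adequate adaptation, and five consecutive days should smooth the lag between intake and excretion. Incomplete marker recovery would affect the absolute estimate, but the 240-hour residue is well suited to a forage-rich diet, and different sampling hours would not improve its recovery.

Run the fecal sampling schedule as written. Each sample is a mixed, complete 24-hour collection, so I am confident that taking it at 09:00 introduces no meaningful time-of-day bias.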